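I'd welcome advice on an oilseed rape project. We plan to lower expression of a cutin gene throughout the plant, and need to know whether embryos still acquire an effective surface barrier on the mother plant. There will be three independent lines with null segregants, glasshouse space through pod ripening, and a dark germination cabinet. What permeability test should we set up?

That cabinet makes it tempting to judge an early structure by its later performance. The trouble is that passing one stage and surviving the next are separate achievements, and a single late failure cannot tell you which was missed. Your knockdown will continue acting after germination, when fast growth may also pull on a weakened cuticle. Stained seedlings could thus lead you to reject lines whose embryos were adequately sealed. Cutin deficiency can give just this split between stages in Arabidopsis, although in rape it remains a possibility to check.

Set up the test on embryos dissected from green pods, when they fill the seed coat but have yet to dry. Going much younger creates another problem, since healthy Arabidopsis embryos are permeable until around mid torpedo, even with an apparently complete cuticle. Establish the corresponding window by staining null segregants at several ages after flowering. The Arabidopsis recipe is a reasonable starting point: 0.05% toluidine blue, 0.4% Tween 20, one minute, five rinses. Once intact controls largely exclude the dye, test many embryos from each line at that stage, scoring malformed ones separately. Let those scores decide whether the barrier forms on the mother plant.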